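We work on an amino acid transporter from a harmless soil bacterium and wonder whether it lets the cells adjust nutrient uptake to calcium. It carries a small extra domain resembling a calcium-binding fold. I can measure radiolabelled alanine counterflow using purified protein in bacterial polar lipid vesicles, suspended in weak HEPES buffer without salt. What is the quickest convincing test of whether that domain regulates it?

Most people would add EGTA, watch uptake disappear and bring it back with calcium. That can happen without any regulation, because salt-free anionic vesicles appear to depend on divalent cations for stability. Instead, prepare and wash yours with magnesium, then compare EGTA against EGTA plus excess calcium at matched pH and about 1.5 mM free Mg²⁺. Test a version without the extra domain in parallel. If it is stimulated just as much, the effect arises elsewhere. This precaution comes from one mitochondrial carrier, so that deletion is your essential check here.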